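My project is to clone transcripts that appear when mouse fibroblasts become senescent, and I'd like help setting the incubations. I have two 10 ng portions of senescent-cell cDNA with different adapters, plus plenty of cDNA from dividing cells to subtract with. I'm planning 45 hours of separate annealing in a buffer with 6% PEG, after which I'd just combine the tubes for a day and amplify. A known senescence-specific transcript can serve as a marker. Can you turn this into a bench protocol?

Plan to add PEG when you combine the tubes. Lengthening the first step by itself risks losing everything: embryonic stem cell cDNA gives no amplifiable library after more than about 18 hours at a steady 5% PEG, yet amplifies after 45 hours if the second step is at 15%. The cutoff may differ for your cells and buffer, but a long first step followed by extra PEG does yield mouse fibroblast libraries.

Denature each 10 ng portion with 600 ng of driver in 5 µl containing 6% PEG. Anneal at 68 °C for 45 hours. Pool without denaturing a second time, add PEG, and anneal for another 24 hours before PCR. To reach the 15% used for stem cells, add 55% stock at 9/40 of your measured volume, or 2.25 µl for 10 µl.

If your buffer or handling departs substantially from this recipe, supplement only half the pool, equalize the volumes, process both alike, and compare yield and marker enrichment. Otherwise, supplement the whole pool and take it through to cloning.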